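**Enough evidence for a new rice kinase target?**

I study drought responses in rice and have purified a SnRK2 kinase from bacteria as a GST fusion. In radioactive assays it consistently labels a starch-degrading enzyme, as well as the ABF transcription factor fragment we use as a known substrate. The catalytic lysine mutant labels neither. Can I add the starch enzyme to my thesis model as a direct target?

For now, you can say that the GST-fusion preparation phosphorylates it and that tag independence is untested. Fusion preparations sometimes accept extra substrates while acting normally on familiar ones. Your ABF result would look the same in that case, and so would your lysine mutant, since tag-enabled labelling also needs a working active site. How often this happens is unknown, as the evidence comes from one kinase, so check yours.

Digest half a batch to release GST, clear away the tag and protease, and take the remainder through a mock digestion. Inspect both on a stained gel and make a His-tagged version too. Run every form against both proteins, keeping molarity, incubation and exposure equal and staying within the linear range. Subtract background, then divide each starch enzyme signal by its ABF signal.

A steady ratio earns you "direct substrate in vitro", although the arrow in your model still needs evidence from plants. If cleavage removes only starch enzyme labelling, describe it as dependent on the tagged preparation. If ABF labelling goes too, troubleshoot the digestion.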